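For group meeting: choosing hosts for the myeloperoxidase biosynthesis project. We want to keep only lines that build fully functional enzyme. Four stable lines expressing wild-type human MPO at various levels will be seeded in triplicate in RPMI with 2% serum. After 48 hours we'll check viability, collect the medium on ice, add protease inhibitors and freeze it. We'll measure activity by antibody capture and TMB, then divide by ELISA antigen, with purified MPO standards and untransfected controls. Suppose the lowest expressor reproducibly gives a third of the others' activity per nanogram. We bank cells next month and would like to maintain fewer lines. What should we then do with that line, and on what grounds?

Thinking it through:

A third of the activity per nanogram could mean that this host secretes much of its MPO without properly attached heme, since the ELISA would probably count inactive protein too. Yet limited heme supply or overloaded folding machinery should tend to hurt the highest expressors. Finding the deficit in the lowest makes me wonder whether it follows concentration.

Untransfected controls cover background peroxidase activity, and the viability check limits concern about dying cells. Washing after capture should remove most reversible inhibitors, including serum ceruloplasmin. Washing cannot undo permanent damage, though, and your enzyme spends up to 48 hours in warm medium before meeting an inhibitor cocktail and being frozen. Cells and medium can generate peroxide, and MPO can inactivate itself while consuming it. A limited amount of peroxide or another damaging reagent could destroy most of a small enzyme pool while barely denting a large one, leaving antigen detectable in both.

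That would give exactly your result from a host that builds perfectly good enzyme. It would also repeat across triplicates, and fresh purified standards would miss it because they never had the same exposure. Besides, the medium mainly samples secreted precursor, so it says little about the mature enzyme retained inside cells.

I can't say that damage after secretion is the cause, but it is plausible enough that I would keep and bank the line. Before judging it, add purified MPO to untransfected cultures at the low and high concentrations you observe, and carry it through the full incubation, inhibitors and freezing. Also compare fresh cell lysates from all four lines at matched antigen input. If the dilute spike loses disproportionate activity or the lysate is normal, you lack grounds for calling this host incapable. Retire it for defective biosynthesis only if the spike survives and its fresh enzyme remains weak.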